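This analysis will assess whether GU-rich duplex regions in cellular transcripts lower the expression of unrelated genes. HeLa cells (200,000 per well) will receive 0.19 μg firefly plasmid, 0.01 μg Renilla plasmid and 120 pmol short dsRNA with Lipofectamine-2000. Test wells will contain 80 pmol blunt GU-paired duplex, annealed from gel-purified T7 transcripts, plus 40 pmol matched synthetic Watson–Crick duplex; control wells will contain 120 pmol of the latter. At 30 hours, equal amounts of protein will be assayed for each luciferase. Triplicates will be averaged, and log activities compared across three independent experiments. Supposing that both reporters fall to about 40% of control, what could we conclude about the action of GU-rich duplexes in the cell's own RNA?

Consider what the cell meets as the lipid complexes release their contents. Control cells receive synthetic RNA, normally with 5′ hydroxyl ends. Test cells also receive 80 pmol of T7 products, roughly 100 nM, whose 5′ triphosphates survive gel purification. A blunt duplex bearing a triphosphate is the characteristic ligand of RIG-I. Within hours, HeLa cells can begin an interferon response, inducing PKR and the OAS–RNase L system, which can suppress translation and degrade RNA. By 30 hours, both luciferases could easily be at 40% for this reason alone. Loading equal protein would not correct it, because most of that protein is long-lived.

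Lipid delivery is a lesser concern. Both groups receive the same reagent and RNA dose, so it should not create the difference itself, although a sudden load of free duplex is an imperfect model of structures within capped, protein-coated transcripts.

You could conclude only that this preparation lowers reporter expression, and the likeliest cause is antiviral sensing of the T7 RNA. It would not establish any action of GU-rich regions in cellular RNA. Compare chemically synthesised GU and Watson–Crick duplexes with identical ends, include a T7-made Watson–Crick duplex with and without phosphatase treatment, and measure IFN-β or IFIT1 induction. If a GU-specific effect survives, test it within an expressed transcript.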